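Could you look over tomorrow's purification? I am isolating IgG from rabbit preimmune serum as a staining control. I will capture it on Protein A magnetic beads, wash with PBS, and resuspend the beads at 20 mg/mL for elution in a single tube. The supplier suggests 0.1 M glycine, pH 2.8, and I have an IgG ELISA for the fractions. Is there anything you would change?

Keep the supplier's recipe. Crowded beads can need much stronger buffer, around 0.5 M acetate at pH 4, when their ligand is 4-mercaptoethylpyridine, although labs differ on this and it needs checking locally. Yours carry Protein A, whose grip on IgG is readily broken by acidic glycine.

Mix in the glycine for five minutes, apply the magnet, and transfer the liquid into one-tenth volume of 1 M Tris, pH 8.5. Repeat once. Confirm recovery by ELISA, dividing eluted IgG by the amount loaded less that in the unbound fraction and washes.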